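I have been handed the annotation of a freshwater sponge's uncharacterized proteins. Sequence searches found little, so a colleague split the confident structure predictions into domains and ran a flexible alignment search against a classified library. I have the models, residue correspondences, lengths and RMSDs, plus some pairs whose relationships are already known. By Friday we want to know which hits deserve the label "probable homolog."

First I need to know what that RMSD measures. It was taken after each fragment moved independently. Almost any domain has helices or hairpins resembling pieces of another, so false hits will have improved greatly too. The bend penalty won't prevent that.

I'll keep the correspondences and drop the transformations. For each hit, I'll read the N matched Cα pairs from the untouched files, center both sets, and fit one Kabsch rotation R. Then I'll compute √(Σ‖aᵢ − Rbᵢ‖²/N) on those centered positions. Trimming must be off, because the misplaced pieces are what I need to see.

Length matters as well, so I'll accept hits with low RMSD − mN, tuning m and the cutoff to reject the most known negatives while retaining 90% of known homologs.

I don't know how well the advantage carries over to predicted models. I'll compare both RMSDs on withheld superfamilies at equal sensitivity. Apparently hinged hits need a look by eye, and my labels must allow that a shared fold alone may pass.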